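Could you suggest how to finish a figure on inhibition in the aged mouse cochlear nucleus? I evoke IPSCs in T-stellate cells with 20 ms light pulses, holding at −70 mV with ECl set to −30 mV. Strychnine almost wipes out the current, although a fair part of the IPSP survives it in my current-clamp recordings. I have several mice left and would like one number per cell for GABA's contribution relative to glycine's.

Spend the remaining animals on measuring each transmitter's slope conductance. Neither existing dataset supplies your number. IPSPs sum nonlinearly, and IPSC size depends on a driving force you have not measured. The two receptors' currents may reverse 10–15 mV apart and up to some 30 mV more negative than your solutions predict. A substantial GABA conductance could thus be nearly silent at −70 mV.

Here is what I would do in every cell.

1. Patch with caesium and QX-314. Randomize 800 ms commands between −105 and +15 mV at 10 mV spacing, with the pulse arriving 600 ms in. Acquire four sets, allowing 10 seconds between sweeps.
2. Rerun everything in strychnine, and again after adding gabazine, which should abolish the response.
3. Mask the 100 ms containing the IPSC, fit a cubic to the neighbouring baseline, and subtract the fit. Measure mean current from 4 to 20 ms after the light comes on.
4. Correct every command by subtracting both the junction potential and total current times uncompensated series resistance.
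5. Draw splines through the current-voltage points. Use the strychnine spline for GABA, and its difference from control at the same corrected voltages for glycine.
6. Find both zero crossings and both slopes at −60 mV. Your number is the GABA slope divided by the sum of the slopes.

Amplitudes at +10 to +40 mV should give a similar GABA/glycine ratio, perhaps up to a quarter higher. Label your older results as current fractions at −70 mV. In the legend, give the window and pulse length, since long pulses favour GABA, and acknowledge that distal conductance may be underestimated.

Not every lab finds separate reversals, and their cause is unsettled. Should your crossings agree, you can go back to comparing amplitudes.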